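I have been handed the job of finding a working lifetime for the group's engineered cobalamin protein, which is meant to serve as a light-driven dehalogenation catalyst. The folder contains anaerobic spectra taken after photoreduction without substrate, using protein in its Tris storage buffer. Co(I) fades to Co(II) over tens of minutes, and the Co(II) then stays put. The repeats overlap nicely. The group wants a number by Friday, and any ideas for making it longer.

Most people would first degas harder, then blame the scaffold. But persistent Co(II) argues against much air, and overlapping repeats only describe this protein in Tris. CarH loses Co(I) faster in Tris than in phosphate. That may not carry over, so I need to check.

I will exchange one portion completely into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5, and follow 388 nm beside a Tris portion, matching pH, ionic strength, temperature, degassing and light. If phosphate wins, we switch, and I report its half-life, with conditions, as a lower bound.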